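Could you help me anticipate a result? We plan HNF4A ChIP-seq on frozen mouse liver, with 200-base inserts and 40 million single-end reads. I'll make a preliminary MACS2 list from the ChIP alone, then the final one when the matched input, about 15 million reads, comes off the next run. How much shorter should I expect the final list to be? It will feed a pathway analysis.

Between those two runs, you change where the estimate of background comes from. Replacing a baseline can move it in either direction, and anywhere it drops, noise has an easier threshold to clear.

Your first run judges each site against the surrounding 10 kb of ChIP. Your second takes local rates from the input, so the list could actually grow, even around eightfold. The probable reason is that sparse or uneven input underestimates ChIP background. There is too little evidence to forecast your count, but such growth could fill your pathways with unbound genes.

Don't treat the input run as final just because it has a control. Make both runs with `--nomodel --extsize 200 -q 0.05`, filter out blacklisted regions, and pull out the peaks that appear only with input. Do they rise clearly above their flanks? Is the HNF4A motif commoner there than in matched random regions? If so, keep the input. If most fail, take the ChIP-only list, delete sites with obvious matching pileups in the input, and confirm that established targets remain before starting the pathway analysis.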